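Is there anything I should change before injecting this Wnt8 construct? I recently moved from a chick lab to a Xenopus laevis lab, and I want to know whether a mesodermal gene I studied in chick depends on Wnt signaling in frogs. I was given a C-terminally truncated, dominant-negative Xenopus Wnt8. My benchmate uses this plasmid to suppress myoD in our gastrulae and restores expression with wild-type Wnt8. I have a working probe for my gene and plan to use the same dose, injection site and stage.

Use the construct unchanged.

Redesign becomes an issue when you make a new inhibitor by copying a truncation point onto another species' Wnt. Potency may not follow the alignment, even if you keep the conserved cysteine. For example, ending 12 residues earlier improves truncated human WNT11 but impairs its frog counterpart. In that situation you would make several nearby cuts and choose by protein level and a phenotype specific to inhibition.

Your question came from chick, but your reagent is a frog protein with demonstrated, rescuable activity under the conditions you will use. Screening endpoints would cost time without resolving any uncertainty relevant to your experiment. Follow the ordinary procedure:

1. Verify the plasmid and prepare the injection material according to your benchmate's protocol. Leave the coding region alone, since adding even a short terminal tail would create a reagent that needs fresh validation.

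2. Divide a clutch into uninjected, control-injected, inhibitor and rescue groups. Include wild-type ligand alone so that you can interpret the rescue, and copy the lab's delivery method because the timing of Wnt8 expression matters.

3. Inject at the established dose and site, with a lineage tracer to confirm targeting.

4. Fix stage-matched embryos. Stain some for myoD to confirm that inhibition worked in your hands, and stain their siblings for your gene.

5. Score blind, keeping reduced, unchanged and expanded expression separate. A single abnormal category would lose the direction of the response.

6. Estimate the numbers you need from a pilot, and repeat across independent clutches.

If myoD is unaffected, check your preparation and targeting first. If both genes decline and recover with rescue, you have good support for Wnt dependence. That will not show that your gene is a direct target, or that Wnt8 is the only ligand involved, because dominant negatives can interfere with related Wnts.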